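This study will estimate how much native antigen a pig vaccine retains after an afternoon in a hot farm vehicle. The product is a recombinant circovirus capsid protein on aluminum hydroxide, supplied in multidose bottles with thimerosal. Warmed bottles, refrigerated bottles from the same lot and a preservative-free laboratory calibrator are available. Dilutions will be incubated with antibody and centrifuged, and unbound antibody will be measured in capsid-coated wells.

Refrigerated bottles containing thimerosal will serve as the reference, diluted and assayed alongside warmed bottles. The calibrator will supply no curve parameters, because thimerosal entering the wells can suppress maximum signal and change slope, potentially disguising antigen loss. A four-parameter logistic fitted to the reference will set both plateaus and the slope for warmed samples. Retention will equal 100 × reference EC50/sample EC50, where EC50 is the midpoint concentration. Applicability to this antigen and adjuvant is unverified, so we will first compare unstressed curves with and without thimerosal and require 80–120% recovery of known dilutions.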